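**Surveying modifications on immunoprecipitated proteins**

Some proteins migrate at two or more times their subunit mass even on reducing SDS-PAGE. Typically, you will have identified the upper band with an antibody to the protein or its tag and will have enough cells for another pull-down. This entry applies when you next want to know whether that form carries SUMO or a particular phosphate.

1. Plan to probe released monomers. An oligomer that withstands SDS can shield some epitopes on the blot while others stain normally, so its band may look falsely unmodified.
2. Include NEM for SUMO, or phosphatase inhibitors for phosphosites, to preserve the modification. Split the washed beads evenly and process one aliquot normally for comparison.
3. Incubate the others for extended periods in reducing 2× SDS loading buffer, because routine preparation leaves these subunits together. No universal condition exists. Begin by sampling 5, 15, 30 and 60 minutes at 95°C, provided the modification tolerates heat and reductant.
4. Pick the gentlest treatment giving almost complete conversion. Check that monomer builds up, which distinguishes dissociation from destruction.
5. Probe both preparations for protein and modification, allowing 15–20 kDa per SUMO. Masking is only thinly documented, so look for signal gained on dissociation in your own sample.
6. Confirm new signals with SUMO protease or phosphatase to exclude cross-reaction. Report a negative only if conversion and a positive control both worked.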